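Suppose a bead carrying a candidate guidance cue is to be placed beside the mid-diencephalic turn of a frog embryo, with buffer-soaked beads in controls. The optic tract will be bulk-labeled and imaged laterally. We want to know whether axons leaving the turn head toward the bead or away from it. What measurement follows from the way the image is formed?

Each labeled axon traces a route, so the bundle beyond the turn shows only axons that passed. Its heading can therefore look normal while others stall, which is why judging overall normality also calls for widths. Here, though, the departing axons' direction is the very quantity wanted.

Assume that each bundle's midline represents its axons' average heading. Measured against one anatomical axis, the turn is then the outgoing heading minus the incoming heading, signed positive toward the bead. Score stray bundles as misrouting, and compare both scores blind with buffer-bead controls.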